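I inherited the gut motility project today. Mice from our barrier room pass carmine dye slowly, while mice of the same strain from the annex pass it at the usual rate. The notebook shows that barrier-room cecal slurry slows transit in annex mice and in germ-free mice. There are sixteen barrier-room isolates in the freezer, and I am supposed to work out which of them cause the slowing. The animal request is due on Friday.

Those transfer results arose from moving an entire community, helpers included. A lone isolate could fail in annex or germ-free mice simply because its helpers are absent.

So I'll request barrier-room mice and find an antibiotic that normalizes transit while leaving some flora behind. Once I know transit stays normal off the drug for the assay's duration, I'll add back one isolate per group. My saline controls will be untreated and antibiotic-only barrier-room mice, and I'll look for transit slowing back toward the untreated value. I can't assume this works for motility, so I'll test the pooled isolates too.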